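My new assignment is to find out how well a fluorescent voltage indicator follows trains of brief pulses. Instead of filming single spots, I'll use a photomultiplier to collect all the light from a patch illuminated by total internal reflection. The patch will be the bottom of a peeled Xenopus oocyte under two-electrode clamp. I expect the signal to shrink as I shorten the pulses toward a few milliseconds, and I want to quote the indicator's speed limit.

First I must measure how fast the bottom membrane itself follows voltage, on the coated glass I intend to use. On bare glass a peeled oocyte's underside clamps slowly, so even an instantaneous indicator would seem to fail with short pulses. A faster detector can't fix that. Polyethylenimine (PEI) speeds the clamp greatly, but the established protocol uses steps of about 0.6 to 3 seconds, and I can't assume submillisecond charging.

1. I'll clean coverslips in piranha solution, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. That takes training, a fume hood and protective equipment, with organics kept away and the container never sealed. I'll rinse the glass copiously and store it in water.
2. I'll make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, choosing pH 7.4.
3. Just before use, I'll dry a coverslip under nitrogen and add a cured silicone chamber.
4. I'll fill it for 30 minutes with PEI of molecular weight about 750,000 in that saline. I take the specified 200 mM to mean monomer units, or about 8.6 mg/mL. Then I'll rinse extensively with saline and leave it full.
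5. I'll shrink oocytes in hypertonic solution, peel them and lower them onto coated or bare glass, working near 14°C.
6. Using cells stained with the fast voltage dye di-8-ANEPPS, I'll record underside step responses on both surfaces. The voltage electrode can't give me this local reading.
7. I'll record the indicator on coated glass, accepting only responses for which charging is several times faster than both the pulse and the indicator.

For anything faster, I'll measure the indicator's fluorescence under cut-open oocyte clamp and keep this rig for long steps. I won't quote a speed limit until I know the membrane comfortably outruns it.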